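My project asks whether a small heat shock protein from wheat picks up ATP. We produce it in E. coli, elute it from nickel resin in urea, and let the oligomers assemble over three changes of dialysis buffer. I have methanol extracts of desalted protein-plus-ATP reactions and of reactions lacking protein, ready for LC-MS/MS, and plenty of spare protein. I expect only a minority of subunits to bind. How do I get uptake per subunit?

An extract contains the nucleotide a protein was holding, regardless of when it was acquired. ATP and ADP from the expression host can persist through denaturation and dialysis, so subtracting only a protein-free reaction would credit them to uptake. The little evidence available points to trace amounts, which matter most at the low occupancy you expect.

Extract some spare protein now. Then repeat the experiment with two more conditions: the same batch given no ATP, and buffer by itself. Desalt all four alike, measure protein recovery, and extract in 80% methanol with labeled internal standards. Prepare calibrants in a matrix confirmed to lack nucleotides, because your protein's extract could hide the background in the intercept.

Work in moles, treating ATP and ADP separately and using each tube's recovered subunits:

- Total = (protein with ATP − ATP alone)/subunits.
- Baseline = (protein without ATP − buffer)/subunits.
- Net uptake = total − baseline.

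Report all three, and accept uptake only if it exceeds replicate uncertainty. Losses during desalting make the occupancies minimum estimates.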